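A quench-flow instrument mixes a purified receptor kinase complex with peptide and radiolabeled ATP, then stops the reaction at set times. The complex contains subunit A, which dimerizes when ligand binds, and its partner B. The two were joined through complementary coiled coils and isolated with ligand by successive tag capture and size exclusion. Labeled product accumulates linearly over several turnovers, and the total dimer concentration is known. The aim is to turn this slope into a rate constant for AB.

Begin with what generates the counts. Every active enzyme adds phosphate to the same peptide pool. Because A pairs with itself, those enzymes may include AA. A weak heterodimer can remain mixed roughly equally with a similarly sized homodimer despite the tether and all three columns.

1. Let D be the total dimer concentration and f the fraction that is AB. Assuming only AA and AB are present, their concentrations are (1 − f)D and fD.

2. Count the subunits. Each AB supplies one of each, while each AA supplies two of A. Thus [A] = (2 − f)D and [B] = fD.

3. Their molar ratio is R = (2 − f)/f, which rearranges to f = 2/(R + 1). Measure R by quantitative mass spectrometry on the pool loaded into the syringe. This is the essential measurement, since R = 3 would mean that only half the dimers are AB.

4. If the species work independently, their rates add. Dividing the slope by D gives k_obs = f × k_AB + (1 − f) × k_AA.

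5. Measure k_AA with purified AA under identical conditions, then solve for k_AB = [k_obs − (1 − f) × k_AA]/f.

6. Propagate the errors in both rates and in f. They matter more as f shrinks.

At f = 0.5, k_AB can lie anywhere between zero and twice k_obs, so the uncorrected value is not even a lower bound.

These equations rest on mass balance and need an experimental check, ideally a variant that cannot homodimerize. For EGFR/HER2, replacing EGFR's dimerization arm with a flexible linker disrupts the homodimer while preserving HER2 binding and phosphorylation. Other pairs need their own mutations. Measure the variant's composition too, and compare its turnover with your corrected value. Either number describes the tethered complex under your assay conditions.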